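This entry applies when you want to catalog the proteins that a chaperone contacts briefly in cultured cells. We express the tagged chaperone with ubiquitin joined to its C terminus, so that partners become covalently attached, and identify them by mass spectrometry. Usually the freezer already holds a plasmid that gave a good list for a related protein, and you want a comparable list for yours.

1. Build the bait with K48R ubiquitin. Wild-type ubiquitin can erase essentially all hits for one bait while sparing its close paralog, so a relative's success is no guarantee. Lysine 48 probably seeds chains that send the bait and its catch to the proteasome.
2. Remake older comparison baits with K48R too, because otherwise a ubiquitin difference can pass for specificity.
3. Prepare matched ΔGG controls, which lack the last two glycines and reveal background binding. Add a ubiquitin-only control to identify hits that need no bait.
4. Check by blot that only the active bait forms a conjugate ladder, since this confirms trapping.
5. Purify about twelve active and twelve ΔGG samples under denaturing conditions, because halving the replication can cost most of your hits.
6. Normalize to recovered bait to correct for yield, and test enrichment over ΔGG at a 5% false discovery rate.

The support for this default comes from one cell line, and degradation is inferred. Comparing both variants' ladders with and without brief proteasome inhibition is a sensible, though untested, check.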